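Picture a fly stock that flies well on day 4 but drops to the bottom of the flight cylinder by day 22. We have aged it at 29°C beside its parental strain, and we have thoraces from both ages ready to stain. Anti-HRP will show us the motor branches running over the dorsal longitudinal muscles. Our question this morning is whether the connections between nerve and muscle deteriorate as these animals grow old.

You might expect shorter branches, but HRP stains neuronal membrane whether or not its synapses survive. In mutants like these, arbors often hold their length or grow while their synapses decay, and the direction depends on background and perturbation. So add stains for presynaptic Synapsin and postsynaptic dPak. Find boutons using HRP alone, or you will overlook those that have lost their markers. Then calculate the percentage positive for each marker, with thresholds fixed from young controls. A steeper fall with age than in the parental strain supports a maintenance defect, however luxuriant the branches look.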